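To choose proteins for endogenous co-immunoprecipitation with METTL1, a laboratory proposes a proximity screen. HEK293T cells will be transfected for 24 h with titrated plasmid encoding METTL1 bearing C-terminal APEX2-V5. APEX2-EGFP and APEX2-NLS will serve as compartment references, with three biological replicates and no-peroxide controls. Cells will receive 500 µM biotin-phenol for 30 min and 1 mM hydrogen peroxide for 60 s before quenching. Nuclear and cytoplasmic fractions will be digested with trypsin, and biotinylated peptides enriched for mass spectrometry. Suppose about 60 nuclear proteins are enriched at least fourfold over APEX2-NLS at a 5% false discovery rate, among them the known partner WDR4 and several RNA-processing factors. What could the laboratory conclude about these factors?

If these factors later proved irrelevant despite clean controls, I would look first at the fusion itself, because neither omitting peroxide nor running the references tells you whether it sits where native METTL1 does. The tag or overexpression could shift it between nucleus and cytoplasm. However, METTL1 is normally largely nuclear, and you are comparing nuclear material against a nuclear reference. A changed nuclear share would mainly alter overall labelling. To enrich a particular set of proteins fourfold, the fusion would have to accumulate somewhere inappropriate within the nucleus. Recovering WDR4 shows only that some of it behaves properly, but together with titrated expression it makes gross mistargeting unlikely. V5 staining alongside endogenous METTL1 in untransfected cells is an easy confirmation.

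The other thing those controls cannot see is why a protein was nearby. Biotin-phenoxyl radicals label over roughly tens of nanometres, so binding partners, proteins on the same RNA and residents of the same nuclear subcompartment can all beat APEX2-NLS. For RNA-processing factors, shared surroundings could readily account for several hits. That would undermine a claim of binding, but it is an expected cost in a screen meant to choose candidates.

You could conclude that these factors are preferentially labelled near tagged METTL1 in HEK293T nuclei, relative to a general nuclear probe, and are reasonable candidates for endogenous co-immunoprecipitation. WDR4 supports the screen's ability to find real neighbours, although the result does not establish direct binding or a role for METTL1 in those factors' pathways. I would go ahead, ranking them by enrichment and the number of supporting biotinylated peptides, with WDR4 as the positive control and pull-downs performed with and without RNase. Expect only a subset to co-precipitate, since real but transient neighbours are often lost during lysis and washing.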